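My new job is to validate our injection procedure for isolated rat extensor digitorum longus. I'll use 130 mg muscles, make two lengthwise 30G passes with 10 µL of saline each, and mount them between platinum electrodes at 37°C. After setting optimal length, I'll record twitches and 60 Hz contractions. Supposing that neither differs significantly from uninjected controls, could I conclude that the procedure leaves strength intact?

I'd be certifying a pierced structure without ever asking for its full output. A slim puncture can knock out many long components, and a test at partial effort needn't reveal how much capacity has gone.

My tracks would cross the muscle's slanting fibers, probably disabling many. I could approve the method, and whoever later measured maximal force would blame their drug for the shortfall.

For this preparation the pattern is known, if thinly documented. Two passes reduce maximal specific force by about 30%, which shows at 100–200 Hz but can escape detection at 1 or 60 Hz. The needle suffices, and the saline adds nothing measurable. My proposed result therefore wouldn't clear the procedure.

I'll add 100, 150 and 200 Hz tetani and a needle-only group, with identical passes and matched handling times. I expect both needled groups near 0.7 of untreated force, and I'll write the measured ratio into our protocol.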